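**Scheduling work with polycation stocks**

Sublethal dosing aims to stress Candida while letting it grow. Converting antifungal peptide doses from buffer to medium with one common factor can stop growth entirely, since some peptides weaken greatly and others not at all, probably partly through differing salt tolerance. A conversion factor holds only for things resembling those it came from.

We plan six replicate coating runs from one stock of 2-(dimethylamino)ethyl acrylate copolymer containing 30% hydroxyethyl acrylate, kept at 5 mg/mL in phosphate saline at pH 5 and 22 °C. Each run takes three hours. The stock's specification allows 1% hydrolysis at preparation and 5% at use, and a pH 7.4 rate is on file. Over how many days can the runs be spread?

This schedule also needs a conversion, and a borrowed one imposes its source's sensitivity. Like the salt-tolerant peptide, our polymer responds less than expected. Treating it as a simple ester would allow months, and later replicates could fall outside specification.

Its hydrolysis has a fast phase and then a slow one, which pH 5 retards only about 6.5-fold and 22-fold relative to pH 7.4, rather than 250-fold.

1. Subtract the starting hydrolysis from the budget: 0.051 − 0.010 = 0.041.
2. Divide by the initial pH 5 constant, about 0.016 per day, giving roughly two and a half days.
3. Book three runs daily on two consecutive days, checking pH each morning.
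4. Extend this only after measuring both phases by proton NMR in the actual stock.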